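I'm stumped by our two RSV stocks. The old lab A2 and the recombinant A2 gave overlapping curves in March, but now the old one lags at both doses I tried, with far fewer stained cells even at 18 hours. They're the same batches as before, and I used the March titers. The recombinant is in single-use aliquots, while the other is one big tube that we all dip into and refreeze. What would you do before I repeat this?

I'd retiter both stocks, because the shared tube has very probably lost infectivity. RSV tolerates freezing and thawing badly, so the March titer now overstates your dose. Fewer stained cells at 18 hours, before much spread, fits that well.

- Thaw the big tube once more, quickly at 37°C, mix gently, and snap-freeze single-use aliquots for storage at −80°C.
- Titer one of those alongside a recombinant aliquot in the same plaque or focus assay, so the number includes that final freeze. A drop in only the old stock confirms it.
- If the loss is modest, repeat with the new titers and back-titer both inocula. Matching stained fractions at 18 hours will tell you early that the inputs were equal.
- If it has lost around tenfold or more, grow a fresh stock at low multiplicity, about 0.01, from the earliest untouched vial. Simply adding more also adds dead particles and spent medium, which can skew the curve.

Should the titer prove unchanged, check the dilution arithmetic and test the shared tube for contamination, including mycoplasma, then replace it from an archived vial. Either way, retire the communal tube.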